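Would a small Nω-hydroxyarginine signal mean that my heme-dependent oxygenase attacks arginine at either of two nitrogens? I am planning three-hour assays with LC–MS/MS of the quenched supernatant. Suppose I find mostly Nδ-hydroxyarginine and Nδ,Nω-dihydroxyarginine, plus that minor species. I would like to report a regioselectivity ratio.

My bet would be on breakdown of the dihydroxy product. It disappears from these supernatants within a week at room temperature as the combined monohydroxy signal rises. Measure each isomer against an internal standard in sealed, protein-free aliquots, fresh and after three hours and a week. Does Nω grow enough in three hours, as dihydroxyarginine falls, to explain its fresh level? Too little growth, together with Nω appearing in early reactions before any dihydroxy product, would persuade me of direct hydroxylation. Hold the ratio back until you have checked.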